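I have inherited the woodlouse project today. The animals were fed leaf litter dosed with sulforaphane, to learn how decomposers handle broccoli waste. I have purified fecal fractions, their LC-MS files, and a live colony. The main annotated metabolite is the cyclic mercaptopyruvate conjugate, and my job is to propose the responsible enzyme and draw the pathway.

A purified fraction contains whatever the animal excreted, as altered by the workup. This 4-hydroxy conjugate can form spontaneously during cartridge cleanup and preparative HPLC from a 4-amino analogue that still has the cysteine nitrogen. I therefore cannot read transamination from these files. The precedent is one beetle species and one isothiocyanate, so woodlice need their own check.

Fresh crude extract matters most. I will run it before any cleanup, with undosed animals as controls, looking for [M−H]⁻ 295.025 ahead of 296.009 on reversed phase. I will repeat the analysis after every purification step and reinject the amino fraction as it ages. One peak falling while the other rises would reveal conversion.

For NMR material, I will freeze-dry feces, extract with pure water, wash with dichloromethane to remove any co-eluting nitrile, go straight to preparative HPLC, and freeze-dry again. Some conversion will still occur. I should not assume acid causes it, since the amino form remains detectable in crude 0.1% formic acid extracts.

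To follow the nitrogen, I will feed conjugate made from [¹³C₃,¹⁵N]cysteine. I expect the amino form to gain four daltons and the hydroxy form three, putting both at nominal 299, so I need their retention times. The cysteine conjugate may also co-elute with the amino form, whose ³⁴S isotopologue shares its nominal mass, 297 unlabeled and 301 labeled.

Retained ¹⁵N would suggest oxidation to an imine and then ring closure, making L-amino acid oxidases reasonable candidates. Before cloning, I will follow both products over time in tissue extracts, varying oxygen and keto acid. If fresh samples and short incubations show no amino form, and turnover needs a keto acid, I will pursue aminotransferases.

If the precursor is confirmed, my figure will run from cysteine conjugate to amino form to hydroxy form. I will mark the oxidation as proposed, and the last arrow as spontaneous and possibly occurring during workup. The legend will say that hydroxy amounts may include converted precursor, that the share made in vivo is unknown, and that parallel transamination is possible.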